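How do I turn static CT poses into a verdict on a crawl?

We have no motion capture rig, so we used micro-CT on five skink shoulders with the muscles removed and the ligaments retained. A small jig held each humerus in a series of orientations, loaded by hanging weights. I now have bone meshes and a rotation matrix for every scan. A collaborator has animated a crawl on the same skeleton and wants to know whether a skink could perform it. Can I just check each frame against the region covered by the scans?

That check will locate frames worth examining, but it cannot reject them by itself. CT accurately records where your weights put five shoulders, and living shoulders may go farther. For scale, routine salamander walking can take the hip around 20° beyond ligament-only measurements, with about double that separating individual cadavers. The evidence is scant and supplies no tolerance for skinks. Work through these steps, of which the sixth matters most.

1. Confirm that the scans and animation share axis definitions. List every shoulder's extremes, together with the other two angles there. Look at endpoints as well as total arcs, since equal arcs can be offset.

2. Examine scan coverage and applied torque near each questionable frame. Static scans leave gaps, and light weights may stop short. Add poses and load where the specimens tolerate it, rejecting trials in which tissue slackens or tears.

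3. For animation matrix A, compute arccos((trace(AᵀB) − 1)/2) against every scan matrix B and keep the minimum. Subtracting Euler angles would distort this distance.

4. Set one shoulder aside, measure how far its poses fall outside the other four, and repeat for all five. Compare the animation's excess with these values. Underloading shared by every shoulder will remain invisible here.

5. Inspect the meshes. Interpenetration, disarticulation or a pose far beyond credible variation justifies rejection.

6. Compare the complete crawl with bone motion in live skinks, preferably filmed with biplanar X-rays. Include frames inside the scanned region, because living animals may combine rotations differently from your jig.

7. If joint limits constrain the animation, generate and report it with both scanned and broadened limits.

If you lack live data and the excess is similar to the differences among shoulders, give your collaborator the number of degrees. Explain that it does not disqualify the crawl, and that confirming the movement requires recordings from living skinks.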